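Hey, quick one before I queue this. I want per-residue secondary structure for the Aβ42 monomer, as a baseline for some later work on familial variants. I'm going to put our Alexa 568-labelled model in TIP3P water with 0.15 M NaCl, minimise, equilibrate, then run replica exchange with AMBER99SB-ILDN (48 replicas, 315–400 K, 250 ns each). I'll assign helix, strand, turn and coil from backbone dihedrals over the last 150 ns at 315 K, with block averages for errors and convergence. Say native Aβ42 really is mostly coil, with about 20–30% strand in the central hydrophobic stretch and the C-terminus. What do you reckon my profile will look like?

The bit I'd stop on is the Alexa 568. It adds roughly 0.7 kDa of charged, aromatic material to a 4.5 kDa peptide with no stable fold. On a folded protein that might hardly matter, but Aβ42's conformations are separated by tiny energies. Shifting a segment from 25% strand to about 15% or 40% takes only roughly 0.4 kcal/mol, which dye contacts with Phe19, Phe20 or the hydrophobic C-terminus could easily supply. TIP3P with this force field also favours overly compact chains, encouraging those contacts even from a terminal label. Block averages won't expose this, since you can converge nicely on the conjugate's ensemble, and the shifts could be as large as those from your familial variants.

I'd delete the dye before queuing, and run the labelled version separately only if you need to match fluorescence experiments. As it stands, expect a mostly coil profile, probably with some central and C-terminal strand, but with local populations that could be shifted either way and can't serve as your native 20–30% baseline.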